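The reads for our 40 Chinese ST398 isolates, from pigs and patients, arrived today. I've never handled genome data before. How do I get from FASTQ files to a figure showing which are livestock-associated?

Build a SNP tree that includes published genomes of known lineage, then display host and marker genes beside it. Allow for three groups: human-associated, classic livestock, and a Chinese livestock clade that standard SNP typing calls human. Your pig isolates may well belong to the third.

I'd use a public Galaxy server, which runs the tools in your browser. Back up the FASTQ files and try two isolates first.

Assuming paired Illumina reads, trim with fastp, assemble with Shovill, and check with QUAST and MLST. Look for at least 30x coverage, about 2.7 to 2.9 Mb and ST398. Set aside oversized or very fragmented assemblies. Then run ABRicate with ResFinder and VFDB to find marker genes.

Add about 30 public genomes spanning all three groups, from Price and colleagues' 2012 collection and Chinese animals and patients, including methicillin-susceptible pig isolates. Run Snippy against the ST398 reference S0385, combine the results with snippy-core, clean the full alignment and remove recombination with Gubbins. Run IQ-TREE with 1,000 ultrafast bootstraps.

Upload the tree to iTOL and add coloured strips for host, scn, chp, sak, tet(M), tet(L) and mecA. Livestock-associated isolates cluster with animal genomes and usually lack some or all of scn, chp and sak, which human-associated ones generally retain. Classic livestock isolates usually have tet(M), while tet(L) supports the Chinese clade. Go by well-supported tree position when markers disagree, leaving unclear placements unresolved, and don't classify by mecA, since China has human-associated ST398 MRSA too.

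For a quick preview, upload your assemblies to Pathogenwatch. Keep sample names identical everywhere, or your annotations won't match the tree.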